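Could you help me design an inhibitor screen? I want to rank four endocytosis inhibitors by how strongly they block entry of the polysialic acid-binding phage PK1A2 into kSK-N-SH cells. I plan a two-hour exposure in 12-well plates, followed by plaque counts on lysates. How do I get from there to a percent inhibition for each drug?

Your ranking depends on excluding phage that is merely attached. A drug could block entry yet look weak because surface phage still makes plaques. A cold acid rinse won't solve this, since it leaves PK1A2 on these cells and alters their morphology. Process every drug and vehicle well with the whole competition protocol:

1. Rinse twice with culture medium.
2. Give three five-minute incubations in medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂.
3. Rinse five times with PBS.
4. Trypsinize briefly, spin at 400 × g for four minutes, and wash twice with PBS.
5. Split each sample equally, lyse one half in a buffer that preserves infectivity, and titer both halves.

Internalized plaque-forming units (PFU) equal lysed PFU minus unlysed PFU. Confirm that the unlysed share is small in vehicle wells, and that stripping brings the surface signal of fluorescent phage bound at 4 °C down to background.

Normalize to cell number, then rank the drugs by percent inhibition = 100 × (1 − internalized PFU with drug ÷ internalized PFU with vehicle).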